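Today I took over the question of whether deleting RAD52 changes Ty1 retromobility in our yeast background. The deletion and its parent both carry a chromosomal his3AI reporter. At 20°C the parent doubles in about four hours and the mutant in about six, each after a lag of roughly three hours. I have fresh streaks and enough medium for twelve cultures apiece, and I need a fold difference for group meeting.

Most people would grow all the tubes to saturation and plate them together, as in an ordinary fluctuation test. That treats His+ frequency as a running total of insertions, but it can go down. Apparent rates in early stationary phase can be around sixfold lower than in mid-exponential phase, and I cannot assume both strains would drop equally. Harvest timing alone could create my fold difference.

1. I will run pilot curves to find a density at which both strains are clearly exponential, probably 10⁷ cells/mL.
2. I will raise starters at 30°C to suppress new events, then seed independent cultures at 5,000 cells/mL and move them to 20°C.
3. The doublings needed are g = log2(final viable density / initial viable density), or about eleven. Using time = lag + g × doubling time, the parent is due at 47 hours and the mutant at 69.
4. Those times tell me when to look, but measured density decides the harvest. If I need more colonies, I will use larger cultures and keep the same endpoint.
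5. I will plate immediately on histidine-free and rich media. Regrowing the parent at 30°C while the mutant catches up is unsafe, because the His+ fraction can fall with each doubling.
6. I will divide His+ counts by viable counts, correcting for dilution, and confirm that the strains doubled a similar number of times. Fluctuation estimators assume equal fitness, so I will present a ratio of apparent rates, with phase and doublings.

The size of the bias may vary by background, and its likely cause, a fitness cost of Ty1 activity, is unproven. I will therefore repeat at a second density. I will also measure frequencies in spare samples before (f0) and after (f1) regrowth at 30°C. Retention per doubling is w = (f1/f0)^(1/g), with regrowth doublings taken from colony-forming units. Unequal retention would warn me that loss could be mimicking altered mobility.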